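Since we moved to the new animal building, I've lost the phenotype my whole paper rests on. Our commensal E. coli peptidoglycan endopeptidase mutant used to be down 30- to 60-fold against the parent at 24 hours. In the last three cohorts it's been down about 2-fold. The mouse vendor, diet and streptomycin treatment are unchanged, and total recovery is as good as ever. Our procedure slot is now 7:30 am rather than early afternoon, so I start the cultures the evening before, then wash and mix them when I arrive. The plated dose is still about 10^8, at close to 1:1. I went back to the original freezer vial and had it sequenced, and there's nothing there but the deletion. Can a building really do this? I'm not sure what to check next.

A building can, but my bet is your inoculum. If you used to grow cultures on the morning of dosing, you've switched from exponential to stationary cells. Endopeptidases matter most while the wall is expanding, and stationary cells tolerate acid and bile better, which could hide the defect. Growth in the mouse won't necessarily expose it, possibly because cells pass the worst stresses before dividing again.

1. Compare both preparations in the same 7:30 slot, with about five mice each. For exponential cells, dilute overnights 1:100 and grow each strain to OD 0.4 to 0.6, roughly two to three hours, or copy your old schedule exactly. Check cell shape in both inocula, as the mutant may look abnormal only while growing. Match viable doses and plate both inputs, since CFU per OD will differ. If the defect returns only with exponential cells, you have your answer.
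2. If neither works, try exponential cells in one borrowed afternoon slot. Mice feed overnight, so stomach contents and bile differ by morning. Check also whether the earlier slot shortened the interval since streptomycin or any fast.
3. If that fails, suspect the microbiota surviving streptomycin. Compare water acidification, bedding and acclimation time between buildings, and run 16S on old and new feces if you saved any.

To avoid regular 4:30 starts, try holding diluted cultures cool in a programmable shaker that warms before you arrive, validating it once against fresh subcultures. If growth phase is responsible, your original result stands, and that dependence belongs in the paper, with each competitive index labeled by inoculum phase.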